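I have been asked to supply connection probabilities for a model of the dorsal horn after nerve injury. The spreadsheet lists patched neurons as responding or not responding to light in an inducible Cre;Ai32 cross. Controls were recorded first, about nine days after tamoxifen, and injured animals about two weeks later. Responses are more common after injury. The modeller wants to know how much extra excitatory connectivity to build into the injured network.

Each positive entry arises when light fires a labelled neuron and that neuron releases transmitter onto the recorded cell. My probabilities therefore mix wiring with the ability to evoke spikes. That ability develops over roughly three weeks after tamoxifen, so the controls may have been largely subthreshold. Rising opsin levels alone could mimic new connections.

I cannot rescale those negatives, since a cell that never fired reveals nothing about its targets. I need both groups recorded at the same interval, at least 21 days. The timing is only known for one line, so I will also request peak photocurrents at −70 mV with 500 ms illumination, plotted by day.

Then I need spike probability and jitter from rest at 0.1, 2 and 10 Hz in both groups. I cannot borrow a rate, because even constitutive populations range from failing at 2 Hz to following 10 Hz across setups, and nobody has isolated why. I will calculate responders divided by cells tested only where presynaptic firing is verified. Until then, the injury parameter stays unset.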